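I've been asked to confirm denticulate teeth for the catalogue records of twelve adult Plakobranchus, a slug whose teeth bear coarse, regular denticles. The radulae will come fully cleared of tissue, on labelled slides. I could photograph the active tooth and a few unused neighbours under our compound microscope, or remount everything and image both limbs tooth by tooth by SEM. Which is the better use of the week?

Adhering tissue is the obvious threat to seeing an edge, but these preparations will be clean. I'm more interested in whether a small patch of a repeated structure can represent the whole. It fails when a feature is patchy or close to the limit of resolution, because overlooking it then passes for absence. Fine denticles in Elysia are like that: the active tooth can be smooth and an old descending one denticulate, hence the need to survey both limbs by SEM.

Plakobranchus denticles, though, are large enough to see by light and recur regularly along the row. A few teeth will show them, and a clear view establishes that the animal makes them. Remounting would risk the specimens to reach the same entry.

I'll use the compound microscope, photograph the active tooth and its neighbours, and complete the records from those images.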